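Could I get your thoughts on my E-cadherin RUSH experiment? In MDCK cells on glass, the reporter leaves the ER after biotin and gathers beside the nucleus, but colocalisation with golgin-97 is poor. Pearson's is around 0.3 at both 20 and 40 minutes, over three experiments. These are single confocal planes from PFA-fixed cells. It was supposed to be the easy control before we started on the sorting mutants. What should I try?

My best bet is that the reporter is in the Golgi and golgin-97 is the wrong yardstick. It marks TGN subdomains, so cargo in neighbouring cisternae or other exit domains can easily give 0.3.

Co-stain with GM130 and fix at 10, 20, 30, 45, 60 and 90 minutes. Take z-stacks, since single planes sample the tall MDCK Golgi poorly, and measure the fraction of reporter inside a combined Golgi mask. A rise and fall means transit, while persistent GM130 overlap suggests slow progression. For a TGN benchmark, release at 20°C for two hours.

Check surface arrival by staining the extracellular tag without permeabilisation, using subconfluent cells so antibody reaches the lateral membrane. If that works, go ahead with the mutants.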